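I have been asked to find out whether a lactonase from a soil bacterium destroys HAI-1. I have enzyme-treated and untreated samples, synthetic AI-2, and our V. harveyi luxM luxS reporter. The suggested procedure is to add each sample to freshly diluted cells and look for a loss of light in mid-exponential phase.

I need to put about 0.2 µM AI-2 in the assay wells. Intact HAI-1 alone may yield just 0.1% of AI-2's light, because the unfilled receptors keep repression going, so both samples could look dark. With AI-2 present, 0.1 µM HAI-1 should roughly double blank-corrected light per OD, and thorough degradation should remove that gain. Waiting overnight could brighten the wells, but possibly by bringing in the reporter's own CAI-1. Reports are inconsistent, so I will first read untreated HAI-1 with and without AI-2, both early and late.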